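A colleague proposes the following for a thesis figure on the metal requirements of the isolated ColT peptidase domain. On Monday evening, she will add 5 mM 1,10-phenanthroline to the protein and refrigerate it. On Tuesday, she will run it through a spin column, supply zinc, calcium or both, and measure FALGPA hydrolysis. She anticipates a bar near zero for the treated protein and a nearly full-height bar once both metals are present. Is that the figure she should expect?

She should expect neither bar to look that way. This domain keeps substantial activity after chelation, and after a night in 10 mM phenanthroline it does not recover with zinc, calcium or both. Her figure could therefore suggest that metals it needs are irrelevant. After EDTA, the two metals together raise activity by up to about fourfold, although either alone does little.

I recommend switching to EDTA. Results differ between labs, and her milder dose may behave differently, so she should first check both reagents as follows.

1. Divide the protein among 10 mM EDTA, 10 mM phenanthroline and a chelator-free control. Match the solvents and leave all three overnight at 4 °C.
2. Desalt each into 250 mM Tricine, 400 mM NaCl, pH 8.2.
3. Split each four ways at 0.1 mg/ml. Add no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both, and allow 30 minutes at 4 °C.
4. Measure FALGPA hydrolysis at 25 °C, keeping each sample's metal concentrations the same in its assay buffer.
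5. Plot all twelve rates relative to the unstripped control given both metals. Include the stripped, no-metal bars, since the size of any rescue depends on where it starts.
6. Wherever both metals fail, desalt a second time, titrate zinc and extend the incubation. Recovery at this stage points to leftover chelator or poor reloading. Continued failure suggests lasting damage without identifying its cause.

Phenanthroline might permanently distort the zinc-binding residues, or some might pass through the column and capture the added zinc. A flat set of bars would not justify stating either as fact in the thesis.

If both chelators allow recovery, she can keep her original reagent. If only one does, she should make the figure with that one and base her conclusion about metal dependence on it.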